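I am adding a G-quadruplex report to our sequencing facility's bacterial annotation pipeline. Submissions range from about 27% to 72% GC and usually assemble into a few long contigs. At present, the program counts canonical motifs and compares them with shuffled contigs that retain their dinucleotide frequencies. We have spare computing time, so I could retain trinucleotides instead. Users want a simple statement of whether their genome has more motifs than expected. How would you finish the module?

Spend the computing time on keeping composition in its place along the contig. Your low-GC submissions will often have G-rich regions extending a kilobase or more, which yield many motifs by chance. Contig-wide shuffling destroys these regions even when it retains trinucleotides, so ordinary counts can look exceptional.

1. Keep the present shuffle as a baseline.
2. Add a null that shuffles each non-overlapping 1-kb window, preserving dinucleotides, and joins the windows in their original order. Let this null determine the statement users receive.
3. Scan both strands identically in the assembly and 1,000 replicates per null. Use p = (1 + replicates at or above the observed count)/1,001.
4. Print raw counts and log2((observed + 0.5)/(null mean + 0.5)).
5. Show results for 200-bp windows too, since 1 kb is not a proven optimum. Warn that small windows can absorb real signal.

When only the baseline is significant, have the report say that the motif count is consistent with local composition.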